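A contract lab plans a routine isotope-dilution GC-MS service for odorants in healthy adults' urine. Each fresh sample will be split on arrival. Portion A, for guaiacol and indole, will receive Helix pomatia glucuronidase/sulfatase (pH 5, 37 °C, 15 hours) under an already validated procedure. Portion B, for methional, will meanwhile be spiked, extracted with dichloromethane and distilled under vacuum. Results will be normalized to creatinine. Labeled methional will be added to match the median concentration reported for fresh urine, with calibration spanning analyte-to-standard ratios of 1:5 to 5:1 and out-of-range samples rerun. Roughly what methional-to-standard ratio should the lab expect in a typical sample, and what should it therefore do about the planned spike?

The spike matches the reported median for fresh urine, so my starting expectation is a ratio near 1:1. I need a reason for this lab's samples to differ systematically before moving from that.

The enzyme step is the obvious candidate. Fifteen hours at 37 °C with a crude snail preparation could release or generate odorants, and a fresh-urine value might then be a poor guide. But that happens only to portion A. Methional is measured in portion B, which is split off on arrival and processed in the meantime, so it sees neither the enzyme nor the incubation. Fresh urine is the right reference.

Could the workup shift the ratio? Methional is volatile and reactive, so I expect some loss. The labeled standard goes in before extraction, however, and is lost in the same proportion, leaving the ratio intact. New methional from Strecker degradation of methionine would not be corrected, but prompt extraction leaves the amino acid in the aqueous phase, and vacuum distillation keeps temperatures low. I see little opportunity for substantial formation there or in the injector.

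That leaves variation among donors and how well the reported median transfers. Hydration and diet can move concentrations severalfold, and creatinine normalization comes afterward, so it does nothing to keep the measured ratio in range. Still, the calibration covers fivefold on either side of the median, a 25-fold span. Even if the local median differed twofold, a typical sample would sit comfortably inside it, and reruns already cover the extremes.

I expect a methional-to-standard ratio of roughly 1:1 in a typical sample, with little risk of a mismatch large enough to matter. The lab should keep the planned spike and proceed as usual.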